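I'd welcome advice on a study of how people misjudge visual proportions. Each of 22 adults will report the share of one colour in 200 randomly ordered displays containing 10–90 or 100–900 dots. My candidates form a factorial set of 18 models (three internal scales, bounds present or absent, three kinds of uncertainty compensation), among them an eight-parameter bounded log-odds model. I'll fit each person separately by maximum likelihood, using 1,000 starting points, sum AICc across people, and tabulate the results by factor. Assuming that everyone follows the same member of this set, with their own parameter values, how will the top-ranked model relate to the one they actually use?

The top-ranked model will most likely be the one your participants use, and the factor tables should favour its scale, bounds and form of compensation.

With such close relatives, you might wonder whether the eight-parameter bounded log-odds model could win through flexibility alone. For that, its spare parameters would have to earn more than AICc charges for them. Where it contains the true model as a special case, each unnecessary parameter improves deviance by roughly 1 per person but costs a little over 2. Across 22 people, that is a gain of about 22, give or take 7, against a penalty near 47. Summing therefore makes a win by overfitting very unlikely.

Rivals with the wrong structure, meanwhile, accumulate misfit over 4,400 graded responses. Proportions near the extremes help distinguish scales and bounds, and the tenfold difference in dot number helps distinguish kinds of compensation. Individual fits accommodate differing parameter values, while 1,000 starts make local optima a minor concern. Some individuals will favour a neighbouring model by chance, but the summed ranking should be much steadier.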